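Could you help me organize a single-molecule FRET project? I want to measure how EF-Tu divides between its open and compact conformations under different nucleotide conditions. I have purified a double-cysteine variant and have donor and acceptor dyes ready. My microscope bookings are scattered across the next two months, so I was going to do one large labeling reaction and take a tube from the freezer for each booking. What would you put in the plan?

Label a small batch shortly before each booking, and measure it without ever freezing it. Keep it dark and on ice, and freeze only a backup.

Thawed, labeled EF-Tu sometimes contains a substantial population at efficiencies of 0.9–1, despite flash-freezing in 25% glycerol. You could easily count this as compact protein. It appears unpredictably, so your single large batch could give different answers on different days.

Record replicate histograms of fresh protein with GDP and with a nonhydrolyzable GTP analog, equilibrating for two hours at 37 °C before dilution. Start every booking with GDP, since the mostly open protein makes extra high FRET easy to see. Among doubly labeled molecules, compare the fraction above 0.9 with your references. If the rise exceeds the scatter among fresh replicates, label again. Every backup tube needs its own test. Also confirm that the analog favors the compact state, and collect at least three measurements from two purifications.

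This advice rests on practical experience with ATTO 488 and Alexa Fluor 647. The cause and the shelf life on ice are unknown, so let the GDP control tell you when a batch is finished.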